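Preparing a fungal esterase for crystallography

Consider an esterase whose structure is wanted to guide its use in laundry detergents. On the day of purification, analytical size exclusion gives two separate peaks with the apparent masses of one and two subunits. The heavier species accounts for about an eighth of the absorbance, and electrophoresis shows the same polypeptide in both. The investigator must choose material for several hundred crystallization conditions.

Peak size is a poor guide to this choice. It does not predict crystallization, and an early chromatogram can greatly understate the dimer available at equilibrium. After several days of cold storage, the proportions may even be reversed.

Set aside one third to one half of the enzyme at 4 °C and several mg/mL, and fractionate and screen the rest without delay. Analyse the stored portion daily for at least three days, using a constant load:

Dimer fraction = dimer area / (dimer area + monomer area)

Fractionate when this value stops rising. Abandon ageing if it never changes or the enzyme deteriorates. Collect each peak without the intervening fractions, concentrate to equal mg/mL, and dispense identical screens at once.

The order matters: storage comes first and separation last. Slowly exchanging species remain distinct samples for only a limited time, and crystallization may be confined to one of them during that time. Merging the pools discards this opportunity. Freeze surplus promptly and check a thawed aliquot on the column.

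Experience with this procedure is narrow, so the rate of exchange and the productive species must be determined for each protein.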